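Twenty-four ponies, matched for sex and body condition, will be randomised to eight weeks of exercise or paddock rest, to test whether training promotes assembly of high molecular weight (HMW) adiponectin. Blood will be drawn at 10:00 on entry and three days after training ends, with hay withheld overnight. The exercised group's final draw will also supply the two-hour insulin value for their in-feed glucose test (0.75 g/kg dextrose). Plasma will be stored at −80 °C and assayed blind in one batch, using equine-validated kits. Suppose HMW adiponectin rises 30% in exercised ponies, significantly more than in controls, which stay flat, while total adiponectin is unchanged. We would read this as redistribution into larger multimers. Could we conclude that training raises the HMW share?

If HMW adiponectin rises 30% while the total stays level, its share of what is in the tube has risen, so the question is what happened on the way there. Randomisation and concurrent controls cover season and starting differences, the fixed hour covers daily rhythm, and three days should let the immediate effects of the last exercise bout subside. Storage at −80 °C and one blinded batch with validated kits give little reason for multimers to break down or read differently in one group.

The ponies' state at the draw is less well matched. For the final 10:00 sample to provide a two-hour insulin value, the exercised ponies must eat their dextrose at about 08:00. Their entry samples, and both control samples as described, follow an overnight fast with no such meal. The only samples showing the rise would therefore also be the only ones taken during a glucose and insulin surge.

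Could two hours matter? Circulating adiponectin is fairly stable, which makes a large meal effect less likely. However, insulin can influence its secretion, and the different multimers are released, taken up by tissues and cleared at different rates. Their proportions could shift with little detectable change in the total, and ponies can mount very large insulin responses to this dose. I can't say that the meal would produce a 30% rise, but nothing in the design tells you how much it adds or hides.

As planned, then, you could not attribute the higher share to training. Take the final adiponectin sample fasted at 10:00 in both groups, then feed the dextrose and draw the insulin sample at 12:00. If the same pattern appears in those fasted samples, you can conclude that training raises the circulating HMW share, with increased assembly as one possible mechanism.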